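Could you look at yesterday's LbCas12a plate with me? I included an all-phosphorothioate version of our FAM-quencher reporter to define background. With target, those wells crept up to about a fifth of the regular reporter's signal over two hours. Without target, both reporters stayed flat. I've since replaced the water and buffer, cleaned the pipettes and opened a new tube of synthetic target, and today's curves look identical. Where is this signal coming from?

It's almost certainly Cas12a cutting the phosphorothioate reporter. That backbone slows trans cleavage but doesn't abolish it, and your flat no-target wells argue against contamination, so you can stop replacing things.

1. Define background with your regular reporter in the complete reaction without target. You already have those wells, so both plates can be reanalysed.
2. If you need a probe that stays intact beside activated enzyme, try one with the same labels and locked nucleic acid (LNA) at every position. Fully 2'-O-methyl or partly LNA probes can still be cut. Protection may differ between labs, so check that it stays flat for two hours with target. Avoid plain RNA, which LbCas12a can also cut slowly.
3. For confirmation, run the phosphorothioate reporter with target, omitting Cas12a from one well and crRNA from another. Both should stay flat.

Recalculate any results where you subtracted the phosphorothioate wells, since they will understate activity.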